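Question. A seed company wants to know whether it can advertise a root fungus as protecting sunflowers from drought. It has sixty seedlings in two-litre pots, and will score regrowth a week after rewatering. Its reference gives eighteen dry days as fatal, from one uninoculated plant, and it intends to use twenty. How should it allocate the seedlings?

Model answer. One side of this comparison arrives already decided. When an uncertain quantity is imposed, its error passes into the remaining estimates. Memory researchers who preset how many spots in a picture attract remembered dots can end up misplacing those spots.

Here the preset is zero survival without fungus, so every naturally hardy seedling would inflate the advertised benefit.

One death is compatible with survival as high as 95%, and a slightly harsher repeat can leave half the untreated subjects alive. Allow for that by randomising thirty seedlings to fungus and thirty to none, dried together. Distinguishing 90% survival from 50% takes about 26 per group. Base any claim on that comparison, since a few inoculated survivors beside one dead control wouldn't demonstrate protection.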